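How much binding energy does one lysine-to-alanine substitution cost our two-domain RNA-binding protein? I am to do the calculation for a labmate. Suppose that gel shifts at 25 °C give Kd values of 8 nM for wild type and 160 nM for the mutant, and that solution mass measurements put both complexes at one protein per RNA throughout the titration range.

A Kd ratio would mislead me if the mutant built a bigger complex, as lysine-to-alanine mutants of purified human TRBP do with siRNA. That is the reason to size complexes across protein concentrations. Here the masses already answer the question, since both proteins stay 1:1 over the whole range and I am comparing the same binding step.

So ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] = 0.592 kcal/mol × ln(20), or about 1.8 kcal/mol. I'll send that to my labmate as the cost of the substitution.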